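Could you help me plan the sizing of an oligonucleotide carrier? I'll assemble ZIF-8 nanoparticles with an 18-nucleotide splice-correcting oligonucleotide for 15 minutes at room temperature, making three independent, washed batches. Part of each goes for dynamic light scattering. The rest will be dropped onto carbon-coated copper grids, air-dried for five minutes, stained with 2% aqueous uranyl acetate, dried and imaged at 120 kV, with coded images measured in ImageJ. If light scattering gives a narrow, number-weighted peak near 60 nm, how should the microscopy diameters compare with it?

A ZIF-8 particle is held together by bonds between zinc and 2-methylimidazolate, which persist only while the linker remains unprotonated. In the light-scattering cuvette, it diffuses with its surface oligonucleotide and associated solvent. On the grid it loses that solvent, but the rigid framework shrinks little. Drying alone would therefore make it appear only several nanometres smaller, and number weighting already removes much of the scattering bias towards large particles.

The next step is much harsher. Unbuffered 2% uranyl acetate has a pH of about 4–4.5, whereas ZIF-8 breaks down below roughly pH 6, the same property that releases its cargo in endosomes. The particles could protect themselves only by neutralizing the drop. As a rough estimate, 5 µL of stain contains 240 nmol of uranyl salt, which supplies further protons through hydrolysis, while a generous microgram of deposited ZIF-8 contains only 4 nmol of zinc. The stain is in large excess, and acetate also binds the released zinc.

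With only 30 nm between its surface and centre, a particle can be substantially etched during seconds to a minute of staining, and attack continues as the residual film dries. Prior air-drying offers no protection. Released oligonucleotide binds uranyl and may dry with zinc and uranium salts into dense specks that resemble nanoparticles. All three batches could show the same artefact.

The stained grids are thus likely to show shrunken, ragged or hollow remnants, precipitates, or few particles at all, and their diameters cannot validly be compared with the 60 nm peak. The stain should be omitted, since zinc provides adequate contrast at 120 kV. Freshly washed particles should be deposited promptly, preferably from ethanol, and imaged at low dose because the framework is beam-sensitive. A stained companion grid would reveal the extent of damage. Unstained particles should measure roughly 45–60 nm if the scattering peak represents single particles.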